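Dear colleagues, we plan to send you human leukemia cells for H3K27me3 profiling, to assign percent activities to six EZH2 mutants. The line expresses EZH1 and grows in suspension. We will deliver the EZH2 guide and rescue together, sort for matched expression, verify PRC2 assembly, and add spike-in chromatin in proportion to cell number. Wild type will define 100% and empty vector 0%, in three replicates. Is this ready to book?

Thanks for the details. The usual fear is that normalization will conceal a global loss of the mark, but your spike-in covers that.

I am less comfortable with a zero taken from cells left to adapt to a missing protein. If a reference generates signal by a route of its own, that amount is wrongly deducted from every sample. Yeast researchers meet this with D-serine, the supposedly inert mirror image of L-serine: at high doses it too prolongs survival, for unknown reasons, so comparing against it shrinks the nutrient's benefit.

Your reference is empty vector, and its extra route is probably EZH1 working with the PRC2 subunits that EZH2 has vacated. Weak mutants would look dead, and dead ones could score below zero. The evidence comes from one leukemia line, so I cannot give you a correction factor.

Please add one arm before booking. Knockout raises EZH1 protein, while both active and inactive EZH2 bring it down, so the background your mutants share is that of a catalytically dead rescue. Use Y731F, checking your isoform's numbering, and put it through the same sorting and assembly checks. Blot EZH1 in all arms, expecting similar levels among the rescues. Keep empty vector as a separately reported sample, and we will score each replicate as 100 × (mutant − dead)/(wild type − dead).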